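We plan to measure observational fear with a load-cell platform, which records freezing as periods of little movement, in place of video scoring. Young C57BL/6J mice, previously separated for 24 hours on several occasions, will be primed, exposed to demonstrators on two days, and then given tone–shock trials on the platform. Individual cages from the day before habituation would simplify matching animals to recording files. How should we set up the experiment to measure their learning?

A freezing record reflects how the mouse was housed as well as what it experienced in the chamber. The design follows from that.

First, the platform registers the same immobility that a video scorer sees. Anything that really reduces freezing will therefore lower its readings too.

Second, young C57BL/6J observers with repeated earlier isolations freeze less when housed alone from the day before habituation until testing. The reduction falls mainly in their own tone–shock trials. Individual cages would thus give low readings that look like weak learning, and recalibration cannot restore freezing that never occurred.

Third, write freezing in those trials schematically as F = D + B, where D comes from direct conditioning and B is the boost from witnessing distress. Isolation could be reducing either term. Keeping the mice together avoids the loss whichever it is.

Finally, the tones before the first test shock give the cleaner measure of socially acquired fear, so export them separately.

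Match mice to files by ear marks, house them with cagemates before and between sessions, and separate them only briefly for procedures.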